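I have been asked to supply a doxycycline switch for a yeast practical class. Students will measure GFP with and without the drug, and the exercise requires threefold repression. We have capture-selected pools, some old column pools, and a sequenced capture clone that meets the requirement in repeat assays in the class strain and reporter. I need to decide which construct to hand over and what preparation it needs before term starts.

I should use the capture clone we have and spend my time preparing it for the class.

I would think differently if the request were for the greatest possible repression. In at least one doxycycline library, capture leaves a strong yeast regulator too rare to find, probably because that RNA pairs poorly with the oligonucleotide on the beads. For such a request I would screen our late column pools clone by clone, and compare bead loading of a folded-docking aptamer with a good capturer before considering a new column selection.

But the requirement here is threefold, and this clone meets it repeatedly in the very strain and reporter the students will use. A stronger aptamer in the freezer would not make those measurements any less true, and finding it would not change what I hand over.

That leaves the routine work:

1. I will streak the strain from its frozen stock and confirm the insert and its junctions by sequencing.
2. I will prepare two controls, a reporter without the aptamer and a strain without GFP. The first shows any general effect of doxycycline on the signal, and the second gives the background.
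3. I will grow three independent cultures of each and split them into drug and vehicle tubes, keeping the dose, medium and timing already used for this clone.
4. I will read them on the teaching lab's instrument, subtract background, and normalise for cell density. Fold repression is the untreated signal divided by the treated signal, which I will compare with the same ratio for the aptamer-free control.
5. I will freeze enough aliquots for every group and write down the conditions, including fresh doxycycline kept away from light.

The old pools can stay frozen for some later project. The existing capture clone goes to the class.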